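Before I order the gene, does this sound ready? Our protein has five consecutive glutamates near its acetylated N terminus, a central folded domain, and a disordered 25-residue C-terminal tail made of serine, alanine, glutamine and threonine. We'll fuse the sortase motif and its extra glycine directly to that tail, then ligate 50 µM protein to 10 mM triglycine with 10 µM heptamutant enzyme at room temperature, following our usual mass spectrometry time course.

Cyclization is the common fear, but your acetylated N terminus has no free amine with which to attack.

With any direct fusion I read the residues just upstream, because an enzyme can be slowed by its target's immediate context even in an unstructured region. Your glutamates caught my eye for that reason. A run like that immediately before the sortase motif can leave substrate unreacted for hours, possibly because the motif's leucine binds less readily, and it calls for at least one glycine as a spacer.

That effect needs the acids to be at the junction, however, and yours are at the other end of the protein. The five or so residues preceding your motif are uncharged, and the long tail keeps it clear of the folded domain. There is no reason here to add a spacer. Order the direct fusion and run it as you describe.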